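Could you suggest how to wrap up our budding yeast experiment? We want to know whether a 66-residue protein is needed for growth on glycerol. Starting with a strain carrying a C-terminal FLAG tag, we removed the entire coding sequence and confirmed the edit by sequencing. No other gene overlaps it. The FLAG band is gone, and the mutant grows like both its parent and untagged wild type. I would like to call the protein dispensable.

Go ahead with the ordinary growth comparison. A vanished band can mislead when an early stop leaves a short peptide, which may work on its own yet fail when tagged for testing. You removed the whole coding sequence, so no such peptide can be made and your strain is already a true null.

Grow several independent deletion isolates beside wild type on glycerol, and compare doubling times and final densities with their uncertainties. If they agree, report that the protein is dispensable for growth on glycerol under the conditions you tested.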